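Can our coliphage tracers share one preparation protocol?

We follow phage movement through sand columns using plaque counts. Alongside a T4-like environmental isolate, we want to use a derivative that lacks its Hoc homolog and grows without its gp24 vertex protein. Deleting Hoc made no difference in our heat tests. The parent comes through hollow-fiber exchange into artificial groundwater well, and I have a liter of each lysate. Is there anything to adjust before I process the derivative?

Give the derivative its own route. In T4 itself, losing gp24 and Hoc together can leave the phage vulnerable to inactivation during hollow-fiber filtration, and heat tests do not reveal this. The evidence is narrow and may not extend to your isolate, but it justifies protecting that liter.

Start with gravity size exclusion on Sepharose 4B in your groundwater buffer. Collect the void-volume fractions and check whether their titer meets your injection needs.

If the volume makes filtration necessary, first run small portions of parent and derivative at the planned pressure, flow and pump passes. Hold unpumped portions in groundwater for equally long. Titer the feed, exchanged material, concentrate, permeate, rinse and controls in replicate that day. Multiply each titer by its volume, then divide by the starting PFU. A fivefold concentrate at its original titer represents only 20% recovery.

A loss specific to the derivative that leakage, holdup and buffer cannot explain suggests mechanical damage. Pump the remainder only when repeat pilots leave enough infectious tracer.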